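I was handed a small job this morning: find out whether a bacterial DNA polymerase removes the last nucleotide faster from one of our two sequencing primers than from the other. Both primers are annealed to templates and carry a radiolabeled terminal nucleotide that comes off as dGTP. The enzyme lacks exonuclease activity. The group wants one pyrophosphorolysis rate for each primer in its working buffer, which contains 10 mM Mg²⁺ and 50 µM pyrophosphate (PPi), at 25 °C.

I should first decide whether the ordinary mixing order will do. It causes trouble when a titration needs more than roughly 5 mM PPi, because Mg-PPi comes out of solution. In that case I would keep the two apart until time zero and finish within the 30 seconds or so before precipitation.

Here I need only 50 µM, about a hundredth of that level, and nobody is asking for a saturation curve. Magnesium is in two-hundredfold excess, so PPi will barely change its free concentration either. I can run the standard assay and sample for as long as the reaction needs.

1. I will form each enzyme–DNA complex with enough excess enzyme to bind essentially all the primer, so that I measure a single turnover.
2. I will prepare one starting mixture giving final concentrations of 10 mM Mg²⁺, 50 µM PPi and 20 µM unlabeled dGTP. The dGTP keeps released label from going back in and stops the primer from shortening further.
3. I will bring everything to 25 °C and run a pilot with widely spaced times, since the reaction could be slow at this PPi concentration.
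4. I will then take about ten samples across five half-lives, quenching each in excess EDTA. A zero-time sample and a reaction without PPi will show the background.
5. I will separate dGTP from DNA by thin-layer chromatography and calculate the fraction of label released.
6. I will fit that fraction to A(1 − exp(−kt)) + C, where A is the amplitude and C is the background, and look for patterns in the residuals.
7. I will run each primer three times independently and report both rates and their ratio, with uncertainties.

These will be observed rates in the working buffer, which is exactly what the group wants to compare.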